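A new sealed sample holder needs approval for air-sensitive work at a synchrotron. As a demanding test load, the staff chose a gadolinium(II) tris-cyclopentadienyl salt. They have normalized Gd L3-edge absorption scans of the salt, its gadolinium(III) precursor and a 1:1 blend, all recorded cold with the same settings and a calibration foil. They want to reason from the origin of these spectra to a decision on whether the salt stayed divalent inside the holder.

Compute d²μ/dE² for all three spectra with identical grids and smoothing. The reason is that gadolinium's added electron occupies a diffuse 5d orbital, barely disturbing the 2p core, so the main peak drops by 1 eV or less. Reduction does erase a faint shoulder, possibly by moving a 2p→5d transition under that peak. A shoulder adds downward curvature, giving the precursor a second-derivative minimum 2–3 eV below its peak. Absorption is additive, so the blend's minimum is weaker. If both references show it and the salt, at comparable noise, does not, the salt qualitatively remained divalent.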